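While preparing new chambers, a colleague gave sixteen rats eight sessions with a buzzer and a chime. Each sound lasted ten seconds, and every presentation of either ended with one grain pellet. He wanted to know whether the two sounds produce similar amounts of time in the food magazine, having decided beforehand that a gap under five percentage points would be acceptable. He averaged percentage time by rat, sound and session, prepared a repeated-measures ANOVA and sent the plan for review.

Magazine time can mislead when the question is whether rats have learned to distinguish a rewarded cue from an unrewarded one. Some express that knowledge by staying longer, others by entering more often or sooner. In that setting, it helps to report all three measures and add a first principal component fitted to each rat's standardized trials.

Here, both sounds always deliver the same pellet. There is no reward discrimination to be hidden in another measure, and his question concerns time itself. His plan is appropriate, and he should proceed as follows.

1. Check the logs for blocked beams and missed pellet deliveries, and confirm that the order of the sounds was balanced.
2. For every trial, add up the seconds spent in the magazine during the sound, stopping before pellet delivery. Divide by ten and multiply by 100. Keep trials with no magazine activity as zeros.
3. Score the ten seconds before each sound in the same way, to check that baseline occupancy is similar for the two trial types.
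4. Average trials for each rat, sound and session, and plot individual curves with the group means. Keep the percentage scale, since his tolerance is stated in those units.
5. Run the sound × session repeated-measures ANOVA. Inspect the residuals, and apply a Greenhouse–Geisser correction to effects involving session if needed. The interaction tests whether any gap changes over training.
6. Calculate each rat's mean buzzer-minus-chime difference. The 95% confidence interval is the mean of these differences plus or minus 2.13 times their standard error, using 15 degrees of freedom.
7. Report that interval with the means and ANOVA. A nonsignificant sound effect does not itself establish similarity.

If the whole interval lies within five points of zero and the curves show no important divergence, he can treat the sounds as adequately matched for magazine time.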